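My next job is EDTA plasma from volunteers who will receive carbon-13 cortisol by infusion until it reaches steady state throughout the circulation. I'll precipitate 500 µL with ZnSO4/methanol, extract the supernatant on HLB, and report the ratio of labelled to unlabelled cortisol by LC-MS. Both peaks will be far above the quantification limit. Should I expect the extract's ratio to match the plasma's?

I'll be throwing out a fraction to which my target binds, and that can deplete a sample and change its makeup. Most cortisol is protein-bound, so some may well end up in the pellet. For a broad concentration panel I'd digest with proteinase K first, which improves recovery, probably by releasing trapped analytes.

To shift this ratio, however, the pellet would have to prefer one form of cortisol. The two are chemically equivalent for this purpose, and will have equilibrated with the same binding proteins in the body. Whatever share I lose of one, I'll lose of the other, and I have signal to spare.

I expect the ratios to match, so I'll leave out digestion. I'll precipitate as usual, spin cold, dilute the supernatant to about 25% methanol and load it onto HLB.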